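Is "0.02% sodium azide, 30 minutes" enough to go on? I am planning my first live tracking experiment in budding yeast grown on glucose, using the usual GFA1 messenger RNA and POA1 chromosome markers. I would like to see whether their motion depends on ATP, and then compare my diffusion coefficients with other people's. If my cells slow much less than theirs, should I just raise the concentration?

Find out how they gave the azide before you change the dose. For those two markers in glucose-grown budding yeast, pipetting 0.02% into the culture produces about double the slowing you get by washing without sugar and then supplying it in fresh glucose medium. Raising your concentration could hide a handling difference behind a second difference.

To compare the procedures yourself, divide one log-phase culture between them and give each its own azide-free control. Match cell density and keep the medium near pH 5.8. After 30 minutes, film one marker every 0.5 seconds for a minute. For each procedure, calculate 1 − K(treated)/K(control), with K the effective diffusion coefficient.

The two procedures acidify the cell interior very differently, though whether that causes the gap is unsettled. Acidification can slow particles with little ATP loss, so slower movement alone will not prove that ATP drives it.

Stay at 0.02%, use one procedure throughout, describe it fully, and compare your values only with those obtained the same way.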